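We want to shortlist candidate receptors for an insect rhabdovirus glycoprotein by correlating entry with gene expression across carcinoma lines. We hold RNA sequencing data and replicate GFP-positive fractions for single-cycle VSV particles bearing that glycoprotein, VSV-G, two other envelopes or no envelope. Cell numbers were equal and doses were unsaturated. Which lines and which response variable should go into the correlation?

Include every line in which any envelope reproducibly beats the envelope-free background, even if VSV-G fails. One positive demonstrates a functioning core, and a line closed to VSV-G may be among your most informative. Set aside lines negative throughout as unresolved.

The response follows from how cells become green. With randomly distributed successful events averaging m per cell, the positive fraction is p = 1 − exp(−m). Hence m = −ln(1 − p), and activity per stock volume v is T = (m − m_background)/v.

T is roughly stock potency times entry efficiency times core support. Consequently,

log(T_test/T_VSV-G) = constant + log(test entry) − log(VSV-G entry).

That last term would promote genes associated with poor VSV-G entry onto your receptor shortlist.

Use log10(T_line/T_reference) instead, with the same stock on one susceptible reference line, and treat nondetections as upper bounds. This suggested convention retains core support, so repeat the correlation for each envelope. Genes that track all of them may act on the core. Test the remaining candidates by knockdown.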